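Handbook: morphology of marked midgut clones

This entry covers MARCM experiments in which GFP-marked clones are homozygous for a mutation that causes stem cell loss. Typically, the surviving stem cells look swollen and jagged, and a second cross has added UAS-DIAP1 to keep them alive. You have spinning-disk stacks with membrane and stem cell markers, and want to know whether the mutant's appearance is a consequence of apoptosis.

1. Induce four sets of clones together: neutral, DIAP1-only, mutant, and mutant with DIAP1. Dissect at the same age. The DIAP1-only set matters most, because DIAP1 can make otherwise normal stem cells larger.

2. Verify protection, for example through better stem cell retention. Persistence means little if the inhibitor failed.

3. Record each stem cell's area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). You need both shape measures because stretching also lowers form factor.

4. Examine areas first. Protected mutant cells must exceed DIAP1-only cells to support enlargement independent of apoptosis. If both are equally enlarged, record the result as inconclusive.

5. Plot form factor against area and obtain Spearman correlations by genotype. Bigger cells tend to be more convoluted, so gaining them can imitate a defect and losing them can imitate rescue. The evidence is limited and the mechanism of enlargement unknown, so check your own clones.

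6. If sizes differ and shape follows size, select a shared area window. Confirm that sizes within it are similar, and list cell counts, since large neutral cells may be scarce. Subtracting the DIAP1-only mean is unreliable because the dependence on size can differ by genotype.

7. Within the window, test protected mutants against DIAP1-only cells for persistence and against unprotected mutants for rescue. Use Mann–Whitney tests on gut medians, because clones sharing a gut are not independent.

8. Repeat with other window limits to expose any dependence on your cutoff. Show unadjusted results as well, since growth may be a real effect of the mutation.

9. Conclude that apoptosis probably does not drive the shape defect if matched mutant cells are similarly distorted with or without protection, and more distorted than DIAP1-only cells. Leave other death pathways open, as this experiment does not test them.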